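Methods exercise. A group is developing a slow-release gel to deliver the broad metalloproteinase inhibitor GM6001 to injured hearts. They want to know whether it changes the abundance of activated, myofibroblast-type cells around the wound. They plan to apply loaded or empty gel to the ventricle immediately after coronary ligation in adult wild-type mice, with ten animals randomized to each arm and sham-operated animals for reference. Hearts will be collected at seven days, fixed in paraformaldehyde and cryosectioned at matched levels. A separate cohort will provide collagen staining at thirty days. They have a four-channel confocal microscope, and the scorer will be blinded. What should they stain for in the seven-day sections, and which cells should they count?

At seven days the infarct is granulation tissue, crowded with fibroblasts, macrophages and new vessels. The usual marker of a myofibroblast is alpha-smooth muscle actin, so let us see whether anything in this experiment would spoil it.

GM6001 slows matrix breakdown, but it also inhibits enzymes that shed proteins from cell surfaces. A surface receptor, or a secreted marker such as periostin, could therefore accumulate without any change in cell number. Smooth muscle actin sits inside the cell and avoids that direct effect. The drug might alter it through TGF-beta activation, but that would be a change in cell state, which is what the group wants to detect.

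The gel is also a foreign body and may attract its own coat of activated fibroblasts. The empty gel controls for this, and that surface layer is easily left outside the counting region. Paraformaldehyde adds autofluorescence to already bright muscle, but actin staining should be strong enough to stand out. The common antibody is a mouse monoclonal, and using it directly conjugated avoids a secondary that would detect mouse immunoglobulin in the wound.

Vessels are the more serious difficulty. Their smooth muscle and some pericytes contain the same actin, and metalloproteinase inhibition can alter vessel growth. Total stained area could thus report a vascular change as a fibroblast change. An endothelial marker lets us recognize those walls, while a muscle marker defines the wound edge independently of the cells being counted.

I would stain for alpha-smooth muscle actin, CD31 and cardiac troponin I, with DAPI in the fourth channel. Count nucleated, actin-positive cells that lack CD31 and troponin and are not part of a vessel wall, per square millimetre of a fixed-width border zone beneath the gel's surface reaction. Each mouse contributes one value. As the one precaution, score short confocal stacks so that a grazed vessel is not mistaken for an isolated cell. I am confident that this conventional approach suits the question.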